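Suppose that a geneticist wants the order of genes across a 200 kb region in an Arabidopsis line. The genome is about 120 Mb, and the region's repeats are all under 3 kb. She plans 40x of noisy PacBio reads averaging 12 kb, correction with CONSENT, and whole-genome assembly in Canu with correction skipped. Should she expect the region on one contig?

Repeats are the obvious threat, but these reads will easily span them.

Less obvious is that a component of an integrated method has been exchanged for another with the same job description. The remaining components may rely on properties of the original that the replacement lacks, so two good tools can make a poor pair.

CONSENT and Canu are such a pair, probably because errors surviving the first fail the overlap and trimming filters of the second. The size of the penalty cannot be deduced, but on data like these, expect contiguity of tens of kilobases, with about a third of the genome missing. Her region will likely be in pieces, and gaps could pass for deletions.

She should give Canu the raw reads, which puts contigs of hundreds of kilobases within reach. Miniasm may do better still, and should be tried both after correction and on raw reads with later polishing, as correction can fragment it too. Before reading off gene order, she should confirm that contigs over 50 kb sum to nearly the genome size.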